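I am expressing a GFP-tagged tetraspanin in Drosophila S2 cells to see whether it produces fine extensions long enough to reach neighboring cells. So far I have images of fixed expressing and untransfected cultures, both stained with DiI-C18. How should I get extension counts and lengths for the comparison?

Thin, protein-induced tubules can extend beyond their DiI signal, so identical staining may selectively underestimate your expressing cells. Evidence comes from one protein, so compare dye and tag in yours.

Trace the tetraspanin's GFP, and give controls a GFP-tagged surface membrane protein that does not tubulate. If you need a common dye, switch to red fusions and NBD-C6-sphingomyelin, which fills tips better.

Fixation can also shorten or destroy extensions. Count and measure them by their tag before and after fixing both groups, and work with living cells if either value drops.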